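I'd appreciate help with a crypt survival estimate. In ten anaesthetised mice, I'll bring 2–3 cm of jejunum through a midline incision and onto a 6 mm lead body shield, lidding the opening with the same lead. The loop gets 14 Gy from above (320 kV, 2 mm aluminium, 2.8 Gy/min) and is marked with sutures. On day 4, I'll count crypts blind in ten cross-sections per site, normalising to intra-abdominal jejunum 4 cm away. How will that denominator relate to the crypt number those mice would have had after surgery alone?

Let's work out what the reference segment receives during the five-minute exposure. A 320 kV beam filtered with 2 mm of aluminium delivers most of its dose well below 200 keV. Six millimetres of lead passes roughly 0.1% at 200 keV and several percent near 300 keV, where there are few photons. Across the spectrum, we expect under 1% transmission, or around 0.1 Gy at most. The lid closes the direct route through the opening, and even generous scatter should leave us at a few tenths of a gray.

Could that remove crypts? Such doses cause some apoptosis, but a crypt persists if even one clonogenic cell survives. Appreciable loss of whole crypts takes roughly 8 Gy or more, so we have at least a tenfold margin. At 4 cm away, we are also well clear of the field edge.

We should also consider whether the injured loop affects distant bowel through inflammation, reduced feeding or compensatory growth. These can alter proliferation and crypt depth, but changing crypt number requires crypt death or substantial fission. Injury to only 2–3 cm is unlikely to produce much of either by day 4. Anaesthesia and laparotomy are common to both sides of our comparison.

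We should therefore expect the denominator to be essentially the same as after surgery alone, roughly 100 to 150 crypts per circumference depending on strain and scoring. The shielded jejunum is a sound within-mouse reference, and we can use loop count divided by reference count without a correction for shield leakage.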